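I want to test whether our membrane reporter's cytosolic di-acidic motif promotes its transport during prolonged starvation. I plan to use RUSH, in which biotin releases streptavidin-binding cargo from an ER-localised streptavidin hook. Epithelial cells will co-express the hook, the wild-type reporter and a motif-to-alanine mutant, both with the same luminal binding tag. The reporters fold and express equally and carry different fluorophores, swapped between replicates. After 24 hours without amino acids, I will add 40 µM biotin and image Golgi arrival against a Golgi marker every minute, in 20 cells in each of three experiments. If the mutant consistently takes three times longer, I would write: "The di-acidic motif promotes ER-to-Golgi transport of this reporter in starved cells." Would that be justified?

A day without amino acids changes a great deal, including protein synthesis, autophagy and possibly biotin uptake. Any of these could slow Golgi arrival, but your two reporters share each cell, so they experience the same starvation, hook supply and biotin exposure. Equal folding and expression address the obvious alternative reasons for a slow mutant, and swapping fluorophores deals with differences in brightness, maturation or stickiness.

Biotin has to enter the cell and displace the tag before transport starts, so your timing includes a release step. However, the tags are identical and luminal, while the mutation lies across the membrane. A shared release delay would tend to shrink the fold difference rather than create it. Any premature release by biotin in the medium would likewise act on both tags.

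The hook does more than hold cargo still. Streptavidin is multivalent and could link the two reporters, but excess biotin breaks those links, and any lingering association should make their kinetics more alike. Hooks can also cycle through early secretory compartments, so the wild type might wait closer to exit sites. That head start would itself come from the motif engaging the export pathway, and your sentence does not specify which step it promotes.

Co-expression also lets the reporters compete for export machinery during a synchronous wave. That could enlarge the gap, but the wild type would be winning because it has the motif, and you are not claiming that threefold is a universal rate factor. Nor are you claiming that the effect is specific to starvation, so a fed comparison is unnecessary.

Finally, one-minute imaging should resolve a threefold difference in a journey that takes minutes or longer, and the Golgi marker identifies the destination even if starvation alters its shape. Consistency across three experiments provides replication beyond the individual cells.

None of these possibilities undermines the claim you intend to make. Go ahead as planned, and if the mutant is consistently three times slower, your sentence is justified.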